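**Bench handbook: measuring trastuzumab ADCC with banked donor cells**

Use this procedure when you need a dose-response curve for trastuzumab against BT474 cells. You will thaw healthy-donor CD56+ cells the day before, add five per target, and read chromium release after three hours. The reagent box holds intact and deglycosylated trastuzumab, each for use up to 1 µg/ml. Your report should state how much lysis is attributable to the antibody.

The usual first move is to treat the deglycosylated wells as zero. At high doses, however, such material can trigger killing, so subtracting it undervalues intact trastuzumab. This is known for one preparation with these cells, so check each lot.

1. **Subtract lysis by effectors without antibody from every curve.** This removes only antibody-independent killing.
2. **Titrate both antibodies together in about three donors.** Silence in NK92 assays may not carry over to primary cells.
3. **Include antibody-treated targets alone.** They show whether lysis requires effectors.
4. **Judge the lot by its killing.** The cause is unsettled. Many weak Fc-receptor contacts might add up, or some glycosylated antibody might remain. A few hundredths of a percent could in principle suffice and escape a less sensitive purity test. A cleaner lot might then be silent, but titration cannot separate these explanations, and neither changes these steps.
5. **Approve only doses where the lot matches baseline in every donor while intact antibody kills.** Effector-dependent lysis beyond baseline scatter means it is active. In that case, record the activity and validate another control, such as F(ab')2 fragments.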